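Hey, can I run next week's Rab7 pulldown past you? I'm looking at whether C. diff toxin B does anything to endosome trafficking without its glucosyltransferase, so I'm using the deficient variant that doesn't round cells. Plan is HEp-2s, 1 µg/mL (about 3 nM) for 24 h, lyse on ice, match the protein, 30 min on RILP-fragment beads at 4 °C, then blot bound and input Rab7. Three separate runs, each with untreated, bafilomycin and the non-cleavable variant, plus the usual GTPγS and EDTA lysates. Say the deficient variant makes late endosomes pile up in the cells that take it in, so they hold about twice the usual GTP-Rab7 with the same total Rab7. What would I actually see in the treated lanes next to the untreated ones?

Let's start with what the beads catch. RILP binds GTP-Rab7, so the bound lane reports the active pool, averaged over all the cells we lyse. If only a fifth took up toxin, we'd see just 1.2-fold. But HEp-2 cells are very susceptible, and 3 nM for a day should reach nearly all of them.

Could we be measuring dying cells? Nanomolar toxin B can cause early necrosis without its glucosyltransferase, so we may lose some. However, those cells leak nucleotides and protein and tend to wash away, making them a poor source of extra GTP-Rab7. With protein matched, we mainly sample survivors. Death would have to dominate the harvested layer to distort this, which is unlikely if it remains spread and intact, as a look before lysis will tell us.

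We could also lose some GTP to hydrolysis, but Rab7 is slow at that, and we're working cold and quickly.

So we should see a bound Rab7 band roughly twice as strong as untreated, perhaps slightly less, with equal input bands. GTPγS should give a strong band and EDTA a weak one. The rise in bound over input would show more active Rab7, with imaging needed to show the pile-up itself.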